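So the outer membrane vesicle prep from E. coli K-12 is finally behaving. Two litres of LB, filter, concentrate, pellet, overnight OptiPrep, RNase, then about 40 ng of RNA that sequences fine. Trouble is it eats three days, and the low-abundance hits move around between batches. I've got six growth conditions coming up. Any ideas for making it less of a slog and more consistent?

I'd freeze concentrated supernatants and purify them in sets containing one replicate of all six conditions. That fills a six-bucket rotor, turns four replicates into four gradient runs, and lets you include batch in the analysis. First split one harvest to check that a single thaw from −80 °C preserves the RNase-protected RNA.

The wandering hits are most likely sampling noise, since rare transcripts contribute few molecules to a small, often rRNA- and tRNA-heavy input. Make two libraries from one existing RNA prep. If they disagree as much as your batches do, work on the libraries: use UMIs, equal input and minimal PCR, and keep the two litres. If they agree, look at harvest and digestion. Collect at a matched growth phase, because a little lysis can swamp vesicle RNA, use one lot of LB, and fix the RNase dose, time and temperature.

For speed, 100 kDa tangential flow filtration should take two litres down to about 50 mL in an hour or two, if you aren't already using it. Finish in a spin concentrator and load the gradient directly, which avoids variable pellet resuspension. Swapping the gradient for size exclusion saves the overnight spin, but separates flagella and other large contaminants less well, so compare them on a split prep. I'd keep the gradient if any condition causes lysis, and use the same method for all six.

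Add a spike-in at extraction to track recovery, and make all the libraries together. Analyse with batch and condition in the model, keeping genes with at least ten counts in four or more samples, and confirm important rare hits by RT-qPCR on independent preps.

Before committing, try each condition at small scale and estimate vesicle yield with FM4-64, since it can vary severalfold. Save a stabilised cell pellet from every harvest too, so you can distinguish altered packaging from altered expression.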